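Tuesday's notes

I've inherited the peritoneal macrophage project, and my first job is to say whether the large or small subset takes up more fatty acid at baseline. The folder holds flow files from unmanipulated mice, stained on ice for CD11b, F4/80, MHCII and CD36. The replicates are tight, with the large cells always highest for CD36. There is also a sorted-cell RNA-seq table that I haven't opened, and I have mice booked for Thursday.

Surface CD36 can change over the length of an uptake assay: MHCII-high macrophages gain it within 20 minutes at 37 °C. My tight replicates could thus be reproducibly misleading. I should actually expect the small, dim MHCII+CD206+ cells to beat the residents, so I need CD206 in the panel.

I'll open that table for Cd36 and Pparg first. On Thursday I'll fix and permeabilize some cells and stain CPT1A, SDHA, ACC1 and G6PD for two hours at 4 °C with Fc block. If the transcripts and the first two enzymes favor the small cells, I'll trust them over the old files.

That still only gives me a prediction. The answer comes from 20 minutes at 37 °C with 5 µM BODIPY C16 in RPMI plus 0.5 mM BSA, followed by two cold BSA washes, staining and immediate acquisition, paired by mouse. Including TMRM and MitoTracker Deep Red should reveal higher potential at similar mass.

I also want each subset's warm-to-cold CD36 ratio, after background subtraction. Exceeding one would suggest undercounting, though I couldn't claim to have proved internalization.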